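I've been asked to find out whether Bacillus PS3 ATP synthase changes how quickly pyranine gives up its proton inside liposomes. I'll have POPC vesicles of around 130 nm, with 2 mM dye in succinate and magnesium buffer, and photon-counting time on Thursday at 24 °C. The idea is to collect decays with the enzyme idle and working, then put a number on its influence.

What counts as no influence? I can't use 9 ns⁻¹, the water value. These vesicles bring the apparent rate down to roughly half of that without any enzyme, and I'd be giving the synthase the credit.

So I need a protein-free batch with identical loading. Both batches go through G-25 NAP-10 columns once reconstitution is finished. Otherwise, fast-decaying outside dye will cover up the slowdown.

I'll excite at 400 nm, detect at 470 nm, and fit the early decay with the instrument response, floating the rate from a trial 5 ns⁻¹. The slowing might come from the bilayer or from the solution inside, but my procedure is the same for both.

Idle enzyme can shift the decay slightly, so I'll keep it as a separate condition. I expect activation to change essentially nothing for lumenal dye. If the group wants to know about the surface, that calls for 1 mol% membrane-tethered C12-HPTS. For Thursday, I'll report both enzyme states against my own filtered, protein-free batch.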